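When does finding two things together mean that one is part of the other? Purified photosystems carry loose carotenoid as well as built-in pigment. Unequal carryover can make a mutant's spectrum look altered, so only differences that survive further purification should be credited to the mutation.

In membrane simulations, calcium touching a lipid and calcium surrounded by water can lie at equal depths. Models with very different binding then look alike until contacts are counted. Including mere neighbours can thus either invent a difference or hide one.

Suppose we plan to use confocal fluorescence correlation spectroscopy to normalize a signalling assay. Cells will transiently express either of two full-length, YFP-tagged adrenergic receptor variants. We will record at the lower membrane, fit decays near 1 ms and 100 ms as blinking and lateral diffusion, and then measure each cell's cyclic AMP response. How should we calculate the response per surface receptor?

The denominator comes from a volume that cannot isolate the surface, and so it absorbs the adjoining material. Receptors on internal membranes are our loose carotenoid and our unbound calcium. Including them makes each surface receptor seem less effective. If one variant keeps more inside, we could invent a signalling defect, as with the spectra, or mask a real advantage, as with the profiles.

Settle the fit before dividing. What looks like blinking at 1 ms can be intracellular receptor in motion, still membrane-bound and still carrying its tag. Use a sum of slow 2D and fast 3D diffusion, multiplied by photophysics starting at 5–10 µs. For each variant, check that doubling the pinhole diameter lengthens the fast time. Then normalize to the slow component's share of the particle number, stating that this share is a molecular fraction only if both species are equally bright.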